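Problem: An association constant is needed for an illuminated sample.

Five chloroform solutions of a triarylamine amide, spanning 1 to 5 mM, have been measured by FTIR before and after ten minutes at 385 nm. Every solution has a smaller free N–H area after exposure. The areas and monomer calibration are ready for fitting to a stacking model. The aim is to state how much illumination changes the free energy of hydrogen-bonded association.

Do not fit an association constant to the illuminated areas. The model would treat every missing free N–H as bonded, but photo-oxidation also removes that signal. Radical cations appear to form mixed-valence aggregates with neutral molecules, so a few percent can shift apparent bonding by roughly twenty points. Even after subtracting the radical fraction, the fit could yield a spurious stabilisation.

1. Compute α = 1 − A/(cℓε) from free N–H area, total concentration, path length and the neutral monomer's integrated absorptivity.
2. Fit only the dark values, after checking that they represent equilibrium, since these solutions can be metastable.
3. Tabulate illuminated values as "at most", alongside radical contents measured promptly by EPR against TEMPO.
4. Treat growth near 3200 and 1566 cm⁻¹ as oxidation. Few compounds underpin these assignments, so confirm that the latter band follows EPR and 820 nm absorption.

Even a qualitative claim of increased stacking requires growth at 3290 and 1655 cm⁻¹ beyond matched dark controls, plus structural support. Report the free energy change as undetermined.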